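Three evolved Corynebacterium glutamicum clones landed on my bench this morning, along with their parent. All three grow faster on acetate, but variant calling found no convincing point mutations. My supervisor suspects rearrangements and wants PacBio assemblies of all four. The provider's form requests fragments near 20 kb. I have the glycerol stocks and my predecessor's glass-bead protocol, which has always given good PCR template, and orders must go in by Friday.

Good PCR tells me little about length. That bead protocol probably delivers 2–8 kb, and simply soaking these cells in detergent risks an empty prep. What I need to order is Zymolyase 100T. It looks odd for an organism without yeast glucan, but it is a mixture, and its protease may be what lets detergents in.

For each strain, I'll take the pellet from a 25 ml LB overnight into 2 ml of buffer: SDS, Triton X-100 and Tween-80 at 2% each, DTT at 5 mM, NaCl at 250 mM, EDTA at 2 mM and RNase A at 1 mg/ml. Each tube needs 30 units of enzyme, or 0.3 mg.

I'll book two baths, for half an hour at 50°C and then three hours at 37°C. The hotter stage is meant for the protease, so it stays. Phenol:chloroform:isoamyl alcohol and isopropanol follow, with no vortexing.

Support for this recipe is slim, so I'll rehearse on the parent, with and without enzyme. I am looking for a stringy lysate and DNA near 20 kb on a gel.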